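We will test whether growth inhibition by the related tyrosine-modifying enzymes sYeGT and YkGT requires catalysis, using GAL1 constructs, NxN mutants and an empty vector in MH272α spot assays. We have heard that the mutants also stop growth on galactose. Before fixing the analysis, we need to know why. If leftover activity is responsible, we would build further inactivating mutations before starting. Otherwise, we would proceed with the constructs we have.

**Rationale.** The cause is not known. Residual catalysis is one possibility, since sYeGT NxN retains some UDP-sugar hydrolase activity in vitro, but YkGT NxN has almost none. Toxicity unrelated to catalysis and poor growth on the medium are also possible. Further mutations might therefore change nothing, and we do not need them. Whichever explanation holds, these wild-type constructs reduce growth on glucose while their mutants grow.

**Measurements.** Fresh transformants kept in selective glucose medium will be matched at an A600 of 1.0 and diluted fivefold serially. We will spot 4 µL on both sugars, with wild type, mutant and vector sharing each plate, and incubate at 30 °C for three to five days. Vector failure will prompt correction of the strain or medium. Protein levels will be compared after brief induction.

**Decision.** Equal inhibition on galactose will not count as independence from catalysis. We will proceed with the existing constructs, make glucose the primary comparison, and conclude catalytic dependence there if wild type is inhibited while a comparably expressed mutant grows.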